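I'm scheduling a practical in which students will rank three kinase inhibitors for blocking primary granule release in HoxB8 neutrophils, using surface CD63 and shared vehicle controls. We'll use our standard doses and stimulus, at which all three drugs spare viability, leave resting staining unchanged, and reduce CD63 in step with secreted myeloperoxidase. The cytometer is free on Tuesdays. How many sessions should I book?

Replication only helps if your marker reports the right thing, and one with several sources can be reproducibly wrong. With some signalling defects, half the CD63 signal survives a complete block of myeloperoxidase release, probably because other vesicles deliver it. Resting CD63 can fall too. Untested treatments therefore need cargo measurements and individual baselines.

Those errors require a treatment that separates marker from cargo or moves the baseline. Under your conditions, these three do neither.

Go ahead with CD63 and shared controls. Book at least three sessions, each with an independent cell preparation. Calculate inhibition within each session, average the results, and have students treat differences within the noise as ties.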